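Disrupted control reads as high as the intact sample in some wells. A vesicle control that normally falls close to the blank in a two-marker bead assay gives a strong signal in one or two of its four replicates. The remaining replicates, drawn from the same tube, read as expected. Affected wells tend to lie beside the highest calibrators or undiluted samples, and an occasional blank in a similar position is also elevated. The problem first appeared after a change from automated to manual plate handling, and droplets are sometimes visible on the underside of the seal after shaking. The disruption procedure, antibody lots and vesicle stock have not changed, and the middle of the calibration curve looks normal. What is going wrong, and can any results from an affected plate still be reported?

The likeliest cause is splashing between wells during manual handling. Droplets on the seal and high blanks beside strong wells both point to it, and the normal replicates from the same tube show that disruption is working.

Check the shaker first, since a wider orbit can splash at the same speed. Reduce the speed until the seal stays dry while the beads remain suspended. Press a fresh seal down firmly at each step, spin briefly at about 100 to 200 g before opening, and peel slowly with the plate held flat. Change tips between wells, and keep strong samples away from blanks and controls.

To confirm the fix, run a checkerboard of top calibrator and blanks. Dye is a quick way to find a safe speed, but can miss trace carryover. If blanks still rise under a dry seal, check manual pipetting and washing, or return to automated handling.

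I would repeat affected plates, because a normal mid-curve does not clear individual wells, and dropping only the high replicates hides the problem. If repeating is impossible, report only results well above the worst blank, away from strong wells and with agreeing replicates, provided the calibration and controls meet your predefined acceptance rules. Note the contamination alongside them, and treat low results and those beside strong wells as invalid.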